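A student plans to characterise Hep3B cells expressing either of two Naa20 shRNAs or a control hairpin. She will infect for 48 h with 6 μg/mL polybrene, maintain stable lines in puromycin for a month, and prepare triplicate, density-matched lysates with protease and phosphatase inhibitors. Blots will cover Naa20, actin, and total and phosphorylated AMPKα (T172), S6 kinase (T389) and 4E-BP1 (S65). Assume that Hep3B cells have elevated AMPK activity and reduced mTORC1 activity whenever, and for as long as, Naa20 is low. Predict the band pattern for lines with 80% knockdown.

The signal begins with reduced Naa20, passes through kinase activity to phosphorylation, and must then survive lysis to appear on the blot. The first concern is that a month of selection could allow adaptation, so that stable lines no longer show the immediate response. To change the prediction, cells would have to recover Naa20 or restore signalling despite its absence. The stated 80% knockdown excludes the first, and the assumption that signalling stays altered for as long as Naa20 is low excludes the second. Any early polybrene stress will be long past, and the control shares the selection.

At harvest, phosphates could be lost, or AMPK could be activated by slow handling. Erasing the difference would require substantial dephosphorylation or stress across the samples, which is unlikely with inhibitors, matched densities and ordinary prompt, cold lysis.

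Both knockdown lines should therefore show a Naa20 band at about one fifth of control intensity, a stronger phospho-AMPKα T172 band near 62 kDa, and weaker phospho-S6 kinase T389 and phospho-4E-BP1 S65 bands near 70 kDa and 15–20 kDa, respectively. Actin and the total amounts of the three signalling proteins should be broadly unchanged. Total 4E-BP1 may redistribute towards its faster-migrating, less phosphorylated forms, so all its bands should be summed for normalisation, and S6 kinase may also shift slightly downwards. The phospho-to-total ratio should rise for AMPK and fall for both mTORC1 substrates, although the size of those changes cannot be derived from the knockdown percentage.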